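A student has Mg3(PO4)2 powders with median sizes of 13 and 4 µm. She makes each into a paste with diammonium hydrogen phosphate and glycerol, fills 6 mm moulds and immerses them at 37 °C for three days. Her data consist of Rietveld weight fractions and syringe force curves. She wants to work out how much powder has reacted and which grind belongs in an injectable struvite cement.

Begin with what each product consumes. Per magnesium atom, struvite binds six waters, newberyite three and dittmarite one. That water must travel inward as glycerol leaves. Grinding adds surface but narrows the pathways and probably hastens skin formation. If supply governs the outcome, fine powder will form dittmarite at the expense of nearly all the struvite, with no extra conversion, even in small moulds.

This mechanism is inferred, but she can check the predicted outcome. Bound water adds mass, so she must count magnesium:

1. Divide the struvite, newberyite and dittmarite fractions by 245.4, 174.3 and 155.3 g/mol respectively, and add them to obtain P.
2. Divide the Mg3(PO4)2 fraction by 262.9 g/mol to obtain R.
3. Each product holds one magnesium and the reactant holds three, so conversion is P/(P + 3R), neglecting amorphous material.

Matching conversions would mean that grinding merely redirected the reaction.

Flow, meanwhile, depends on liquid left over after the voids are filled, and mixed sizes leave less void space. She should therefore use 13 µm powder for struvite, substituting about a quarter fines only if injection demands it.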